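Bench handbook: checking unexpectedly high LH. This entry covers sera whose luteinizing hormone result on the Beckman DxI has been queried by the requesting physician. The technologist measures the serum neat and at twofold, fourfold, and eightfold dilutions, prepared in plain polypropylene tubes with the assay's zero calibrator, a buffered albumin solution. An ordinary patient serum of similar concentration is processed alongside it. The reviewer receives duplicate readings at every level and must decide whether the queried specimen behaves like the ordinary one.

These data arise when the same serum is measured at progressively lower concentrations. True LH should decrease in proportion to dilution, whereas a signal caused by interfering antibodies often does not.

Pretreatment can itself distort DxI LH when it involves heterophile blocking tubes. Those can cause large, irregular increases, probably because they add mouse antibodies that interact with the goat anti-mouse particles. This procedure uses plain tubes and an albumin diluent, so no blocking antibody is introduced. Apply the standard recovery calculation.

1. Verify that quality control passed and that the duplicates agree. Poor precision can make a sound specimen appear nonlinear.
2. Exclude readings outside the assay's measuring range. Multiplying an unreliable low reading by a dilution factor only enlarges its error.
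3. Average each pair of duplicates and multiply by 2, 4, or 8, as appropriate. This puts every level on the scale of the neat serum.
4. Calculate percentage recovery as 100 × dilution-adjusted result / neat result. A specimen that dilutes proportionally will remain near 100% throughout.
5. Examine the comparison serum first, using the laboratory's validated recovery limits. If it fails, prepare both series again, because the fault may lie in the pipetting or the diluent.
6. Apply the same limits to the queried serum and look for a trend across levels. A progressive departure is more convincing than one stray point, which should be repeated.
7. If the queried serum alone fails, withhold its result and refer an untreated portion for measurement by another method. Nonlinearity suggests interference but does not reveal the true concentration.
8. If it passes, record that dilution showed no evidence of interference. Some interfering antibodies dilute proportionally, so a result that remains clinically implausible still warrants referral.
9. File the readings, recoveries, and diluent lot with the decision, so that later specimens from the patient can be compared.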